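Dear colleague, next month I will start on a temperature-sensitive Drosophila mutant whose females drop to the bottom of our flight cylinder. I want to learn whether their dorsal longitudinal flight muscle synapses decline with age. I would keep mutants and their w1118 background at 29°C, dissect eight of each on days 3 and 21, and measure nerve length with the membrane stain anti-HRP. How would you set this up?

Add anti-Synapsin to that stain. Aging females of several flight-impaired mutant lines keep or gain nerve length on these muscles while a shrinking fraction of their boutons, the terminal swellings, carries synaptic markers. Tracing alone would miss that in yours.

Identify boutons blind by anti-HRP, calculate each fly's Synapsin-positive percentage, and compare the age change with that of w1118. Your line could be among those that shorten, so trace too, and score flight. If Synapsin falls beyond controls while length holds or rises, make markers your main readout and add postsynaptic dPak.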